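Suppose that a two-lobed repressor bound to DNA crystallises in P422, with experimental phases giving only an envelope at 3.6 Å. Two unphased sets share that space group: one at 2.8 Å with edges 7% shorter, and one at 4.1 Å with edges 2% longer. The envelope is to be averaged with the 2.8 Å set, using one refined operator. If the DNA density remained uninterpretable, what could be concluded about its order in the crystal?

Model answer: Inconsistent indexing is the obvious worry, but P422 with distinct a and c axes offers no alternative indexing to confuse.

The weightier issue is that one rigid transformation must relate an assembly of several parts across a large change in packing. Where parts move independently, that transformation pairs unlike regions. Their average is a smear, even if each is perfectly ordered in its own crystal.

Here the smaller cell has about a fifth less volume, and the lobes could have twisted or the DNA bent. Calling the DNA disordered might therefore mistake a difference between crystals for disorder within one. Nothing firm could be concluded. Domain motion probably explains similar failures with proteins alone, but the evidence is slight, and it needs checking for this complex.

The check is to begin with the closer cell, despite its poorer resolution. Draw a mask around tentative helices in the density-modified map, and average with the 4.1 Å amplitudes, starting with the complex in the same orientation and position relative to the symmetry axes. If a continuous duplex emerges, the DNA is ordered. Continued weak density would leave the question open, since phases may still be poor.

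Afterwards, search the 2.8 Å data by molecular replacement with separate pieces of improved density for each lobe and the DNA. Confirm that the placed pieces adjoin sensibly, calculate phases from them together, and judge the DNA in that map.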